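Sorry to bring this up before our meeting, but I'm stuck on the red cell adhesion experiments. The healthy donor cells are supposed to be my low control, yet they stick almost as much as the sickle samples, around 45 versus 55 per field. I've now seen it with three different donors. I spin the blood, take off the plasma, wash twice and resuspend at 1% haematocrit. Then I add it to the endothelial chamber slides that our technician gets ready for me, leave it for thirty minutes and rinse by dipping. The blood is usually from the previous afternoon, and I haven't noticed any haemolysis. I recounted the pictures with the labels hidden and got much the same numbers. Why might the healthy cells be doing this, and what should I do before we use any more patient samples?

You're right to pause, as this looks like background sticking masking the real difference. I'd first ask your technician whether the slides are fixed, activated or stored, and check that they're confluent. Fixed or dried endothelium and exposed matrix can all hold healthy cells, so request live, intact monolayers.

Dipping is the next suspect, because it leaves settled cells behind. After incubation, fill the chambers with warm medium, seal them and invert for 20 to 30 minutes so that loose cells fall away. Overnight storage and leftover platelets or white cells can also increase sticking, so use same-day blood, remove the buffy coat and wash three times.

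Using healthy blood only, compare your usual slides with fresh live ones, each with dipping versus inversion. Include fresh and day-old blood from one donor, and see which change lowers the count. If the slides must be fixed, quench with 100 mM glycine for 20 minutes and block with 1% BSA. Fixation makes the surface itself stickier in some assays, and quenching may not undo that, so check that healthy counts match those on live slides.

Once healthy counts are consistently low, try one patient sample alongside a control with matched storage time and anticoagulant. If background stays high, move to a controlled flow wash at about 0.5 to 1 dyn/cm². Bring your pictures to the meeting, as they may show whether the red cells sit in gaps.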